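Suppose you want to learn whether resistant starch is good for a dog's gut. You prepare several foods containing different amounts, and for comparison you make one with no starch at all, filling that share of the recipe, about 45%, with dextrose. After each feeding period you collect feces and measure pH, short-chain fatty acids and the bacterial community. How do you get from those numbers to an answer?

You begin with the kennel floor. Were the stools formed? So much sugar can give dogs diarrhea, most likely because it holds water in the intestine. Their feces may then be less acidic, contain under half the usual fatty acids and carry different bacteria. Use that as your zero, and you will credit starch with the difference between a well dog and a sick one. Correcting for water content won't undo the mistake.

So make your first table one of stool score, dry matter, food intake and weight change. With 1 meaning liquid and 5 meaning hard, you want 3.5 to 4. Report any diet that caused diarrhea, then compare the tolerated diets among themselves. The drama may vanish: at low inclusion, four times the resistant starch can leave total acids and microbiota nearly unchanged. That doesn't mean it never works. And if you had only one starch diet and a sick control, you cannot tell.

Laboratories don't all see the same thing, so pilot your control and watch your own dogs.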